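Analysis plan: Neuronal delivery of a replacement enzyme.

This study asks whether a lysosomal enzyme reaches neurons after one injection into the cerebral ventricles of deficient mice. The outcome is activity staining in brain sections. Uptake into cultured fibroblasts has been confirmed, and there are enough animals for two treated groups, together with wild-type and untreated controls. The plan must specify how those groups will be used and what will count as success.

Most people would take one group after a few hours and the other the next day, since fibroblasts take up enzyme quickly and cerebrospinal fluid is soon replaced. Neither fact measures accumulation in neurons, and both groups could give false negatives. Injected β-galactosidase stains chiefly around vessels for the first day and becomes evident in hippocampal neurons at around two days.

Our primary group will therefore be collected at 48 hours, and the second at 72 to 96 hours in case arrival is slower. This schedule is extrapolated from sparse evidence on β-galactosidase, so any other enzyme will need a preliminary series over several days.

We will estimate the activity surviving the wait as 2^(−t/H), with t the time since uptake and H the intracellular half-life. If H is nine days, only about a seventh is lost in two days, whereas an early harvest risks the whole signal.

Success means that neuronal layers, CA3 included, stain above untreated controls in a pattern resembling wild type. Vascular signal will be recorded separately and, if found alone, will trigger a later collection.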